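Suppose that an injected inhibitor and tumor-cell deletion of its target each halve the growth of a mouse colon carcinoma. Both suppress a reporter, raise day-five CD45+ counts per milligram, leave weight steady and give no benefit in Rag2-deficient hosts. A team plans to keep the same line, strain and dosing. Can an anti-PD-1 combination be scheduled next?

An injected compound acts on the host as well as the tumor, so similar growth curves can hide opposite immune effects. Acriflavine, for example, can halve tumor leukocytes and work without T and B cells, although Ago2 deletion triples leukocytes and needs adaptive immunity. Laboratories report mixed findings, which is why each drug is checked against its knockout.

The error arises when immune dependence and infiltration are assumed from growth. Here both are given, and both match under the intended conditions, so the inhibitor qualifies as a substitute.

The team should schedule the usual four arms: control, inhibitor, antibody and both. It can randomize by starting volume and analyze log volumes with a factorial model.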